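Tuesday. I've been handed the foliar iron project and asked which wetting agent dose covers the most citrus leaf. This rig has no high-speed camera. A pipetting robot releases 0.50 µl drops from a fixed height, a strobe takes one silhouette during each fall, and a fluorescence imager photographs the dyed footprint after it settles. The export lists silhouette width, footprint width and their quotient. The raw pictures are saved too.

The quotient is tempting, but what am I dividing by? A silhouette includes any trapped air, and a robot's pipette could make bubbles just as a handheld one can. If higher doses trap air more often, their quotients could sink while their footprints grow.

Every drop should hold the same amount of liquid, so I can simply rank doses by fluorescent area, A, after confirming that the pictures share a common delay. For a scaled figure I'll use √(4A/π)/Dₗ, taking Dₗ = (6V/π)^(1/3) = 0.985 mm.

I shouldn't assume bubbles are present, since the evidence is thin and comes from another setup. I'll compare silhouette widths, D₀, with 0.985 mm and flag excesses beyond the scatter of drops without wetter. Dark silhouettes might conceal bubbles, so I'll weigh a batch to exclude overdelivery before reading 1 − (Dₗ/D₀)³ as air fraction.

Then I'll redo the ranking without flagged drops, in case bursting helped them spread. My summary will give the area gained per dose increase, for pipetted drops only.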